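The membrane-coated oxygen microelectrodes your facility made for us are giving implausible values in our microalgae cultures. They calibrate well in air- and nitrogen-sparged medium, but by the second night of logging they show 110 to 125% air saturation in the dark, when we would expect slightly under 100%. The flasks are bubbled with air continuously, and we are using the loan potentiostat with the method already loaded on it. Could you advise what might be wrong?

This is most likely calibration drift, since an air-bubbled culture cannot stay supersaturated in the dark. My first suspect is the loaded method, so check how often it measures. Under a thick hydrogel such as pHEMA, frequent pulsing can make the current grow even when oxygen has time to diffuse back, though your coating may differ. Continuous polarisation or frequent pulsing can also change the platinum surface or shift a small reference electrode. Next is the membrane still hydrating after calibration, followed by temperature, which adds a few percent per degree.

To separate them, move a high-reading sensor into fresh, air-sparged medium at the calibration temperature. If it returns to 100%, the difference lies in the flask, so calibrate at the culture's temperature and stirring, and keep the tip clear of bubbles. If it stays high, run sensors in that medium for two days, some on the loaded method and some pulsed hourly, ideally three each. A larger rise on the loaded method implicates it, while a shared rise that levels off suggests hydration.

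For the next run, soak the sensors for 48 hours and check they are stable before calibrating. Check that calibration and logging use identical timing, because short rests leave oxygen depleted at the tip. A few seconds once an hour is a reasonable start, keeping the total pulse count low. If drift persists, try a separate Ag/AgCl reference and correct each sensor against its own daily air check. Please also send us the method file and raw currents so we can check the settings.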